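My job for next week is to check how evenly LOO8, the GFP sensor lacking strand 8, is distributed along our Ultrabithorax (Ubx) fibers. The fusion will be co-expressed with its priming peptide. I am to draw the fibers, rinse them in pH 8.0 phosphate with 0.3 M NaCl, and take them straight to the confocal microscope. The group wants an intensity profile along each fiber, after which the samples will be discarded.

The priming peptide stays bound from expression through imaging. Nothing in this schedule empties the sensor, so I will be looking at complete, already fluorescent GFP.

That settles my one question about the rinse. When LOO8-Ubx fibers are stripped in acid and washed at 0.3–0.5 M NaCl, fresh peptide brings back no significant fluorescence. The suspected cause is an attraction between the exposed pocket and Ubx. For a rebinding experiment, I would put 1.0–1.25 M NaCl in the strip and washes and include a no-peptide control. Here there is no strip and nothing has to rebind, so extra salt has no job to do.

What I do need is consistent imaging. I'll fix the laser power and gain, avoid saturated pixels, and keep exposure brief to limit bleaching. I'll record diameter along each profile, since a thicker stretch can look brighter, and use a plain Ubx fiber to estimate the scaffold's own fluorescence.

I'll rinse in the 0.3 M buffer as planned and go directly to the microscope.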